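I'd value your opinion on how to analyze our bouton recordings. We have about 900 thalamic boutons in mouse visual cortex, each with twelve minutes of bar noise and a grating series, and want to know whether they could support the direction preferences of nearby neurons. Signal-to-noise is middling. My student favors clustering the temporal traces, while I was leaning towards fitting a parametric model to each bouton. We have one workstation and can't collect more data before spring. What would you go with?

I'd go with your parametric model, kept small and checked against held-out data. Your question depends on where each input sits, the shape of its field and when it responds, which a fit gives you directly. Clustering raw noise responses tends to group boutons by position and signal quality, and can split a continuum into apparent types.

1. Start by merging boutons that probably share an axon, using unusually high correlations in their residual activity. Select for response reliability, never for tuning.

2. Estimate space-time maps by ridge regression, with about a second of lags. Use five contiguous blocks for cross-validation, and keep boutons that beat the 95th percentile of time-shifted controls.

3. Fit a spatial Gaussian multiplied by a biphasic temporal filter, with free position, width, amplitude, latency and transience. Add a surround only if it improves held-out prediction. Share the indicator decay across boutons, since it trades off against kinetics. Try 50 boutons first; the full set should be manageable overnight.

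4. Use the gratings to test whether boutons are themselves direction selective, and whether their preferences match nearby neurons. This separable model cannot capture that tuning, so treat those boutons separately.

5. For the remainder, test whether slow and fast inputs are spatially offset. For inputs of the same sign, the predicted preference runs from slow towards fast. Regress width and surround against position too. Even with identical kinetics, widening fields can in principle favor motion from narrow towards wide, which temporal clustering would miss. Sum the local fits, retaining ON and OFF signs, simulate your gratings, and compare with the neurons' preferences. Simulate peak responses to moving bars as well, since purely spatial effects vanish in a linear sum driven by sine gratings. This only works along the axis your bars sampled.

6. Compare that agreement with shuffles of temporal filters, widths and surrounds among positions, one at a time, and bootstrap by field and animal, since 900 boutons aren't 900 independent observations.

If individual fits are unstable, your student's approach becomes the better one, applied to normalized temporal filters. Pool them into two or three groups, fix each group's kinetics, and fit only position, width and gain. Held-out prediction can settle the choice.

A positive result would show that the inputs could support the tuning, although proximity doesn't establish connectivity. Save that test for spring.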